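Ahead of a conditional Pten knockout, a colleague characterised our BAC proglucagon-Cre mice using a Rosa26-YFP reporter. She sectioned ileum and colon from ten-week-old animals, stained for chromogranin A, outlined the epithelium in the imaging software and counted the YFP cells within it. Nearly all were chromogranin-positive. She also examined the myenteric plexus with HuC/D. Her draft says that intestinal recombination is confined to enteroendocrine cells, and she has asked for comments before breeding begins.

Counting endocrine markers within an epithelial outline is the customary check, but it discards the cells most likely to contradict the claim. BAC proglucagon-Cre also marks proglucagon-negative mesenchyme inside villi. HuC/D does not recognise that population, and following up with CD45 would not identify it either.

The essential revision is to make the lamina propria a primary scoring compartment and restain for GLP-1, vimentin and α-smooth muscle actin. Either mesenchymal marker used alone may miss part of the population.

Her ten-week-old animals are suitable if that is the phenotyping age. She should not substitute neonates, since these labelled cells only appear after birth. She should add proximal duodenum and survey many villi per region, as the elongated cells and lacteal-like strands occur in patches. Confocal stacks will separate them from the overlying epithelium. Each call should combine location, morphology and hormone content, because a minority of true L cells express vimentin.

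The draft then needs three values for every animal and region:

- Coverage is the number of YFP-positive GLP-1 cells divided by all GLP-1 cells.
- Specificity is that same number divided by all YFP cells in epithelium and stroma together.
- Core labelling is the number of villi with YFP in the core divided by all villi examined.

There is no dependable reference value for the stromal share, so she must measure it here.

If she finds labelled stroma, she should assay Pten expression and floxed-allele recombination in separated epithelium and stroma, which whole-tissue PCR would mix. She should also keep the reporter in the knockout cross to see whether the population expands. Expression in both fractions would call for confirmation with an epithelium-restricted driver.

Her choice of gene makes this pressing. Losing a tumour suppressor in these cells can apparently produce large polyps without altering plasma GLP-1, though she cannot assume Pten will behave that way.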